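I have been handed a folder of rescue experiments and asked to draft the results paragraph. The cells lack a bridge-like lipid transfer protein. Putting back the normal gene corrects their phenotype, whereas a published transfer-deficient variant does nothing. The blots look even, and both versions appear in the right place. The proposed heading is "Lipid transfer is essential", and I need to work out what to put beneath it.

That heading assumes that the variant has lost only one activity. But this protein also tethers membranes, and a failed tether could give me exactly the same folder. My blots show that it is made. My images show that it reaches one membrane, which leaves open whether it catches the second.

Can I lean on the original bulk transfer curve? No, because poor tethering would flatten that too. Tethering defects have been reported for such ATG2A mutants, though only in a brief, unquantified observation in vitro. That gives me reason to check, without implying that transfer is dispensable.

I will look for a tethering measurement on this exact variant under relevant conditions. Failing that, I need to compare purified variant and wild type for recruitment of fluorescent liposomes to membrane-coated beads, including subsaturating doses and a protein-free control. Transfer should be measured under matching conditions.

The heading can stay if tethering survives while transfer fails. Until then, I will write: "The failure to rescue is consistent with a requirement for lipid transfer, although a tethering defect remains possible."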